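When several processes feed one total, attributing it all to one of them makes that process look too large. In hydroponics, manganese disappearing from solution is often booked as plant uptake. Yet much of it never enters the plants, and may instead precipitate or be oxidized by microbes. Only tissue analysis shows the crop's share.

In sports physiology, fluid drunk minus urine passed is booked as water retained. Yet poorly absorbed milk drinks increase stool water, which this calculation treats as a gain. The mechanisms differ, but both accounts need a measurement that separates the contributors.

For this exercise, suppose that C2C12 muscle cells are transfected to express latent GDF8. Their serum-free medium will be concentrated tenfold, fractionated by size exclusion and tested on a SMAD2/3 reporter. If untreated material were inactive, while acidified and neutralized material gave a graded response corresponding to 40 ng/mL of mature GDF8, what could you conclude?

The solution begins by asking what else can enter the total, since every additional input raises the estimate. Reporter output corresponds to the vanished manganese, and GDF8 to the share actually in the plants. The overlooked input would be other activity generated by acid. This occurs with mock-purified HEK293T medium, where latent TGFβ is a plausible but unproven source. For C2C12 it is a suspicion to test. Because any latent activator could give the pattern described, 40 ng/mL represents total activity and may overstate GDF8.

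Unlike stool, the unwanted contribution cannot simply be collected and weighed, so separate it with a selective antagonist. Test non-saturating dilutions with and without 100 nM GASP1, having verified that it silences comparable mature GDF8. Convert each response to a concentration, take the difference and correct for dilution. Report only this GASP1-sensitive activity. Compare the unblocked portion with an identically purified, acid-treated empty-vector preparation, also given GASP1 because muscle cells may make their own GDF8. Then seek confirmation without acid, using reporter cells transfected a day earlier with the activating protease TLL2.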